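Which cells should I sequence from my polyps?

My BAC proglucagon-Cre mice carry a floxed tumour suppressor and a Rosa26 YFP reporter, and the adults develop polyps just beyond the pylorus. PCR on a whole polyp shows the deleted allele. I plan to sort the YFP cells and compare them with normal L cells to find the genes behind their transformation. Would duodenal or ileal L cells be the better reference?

Possibly neither, because your YFP cells may be stromal. This driver also recombines in hormone-negative mesenchyme that turns up inside villi after birth. You could end up reporting ordinary differences between mesenchymal and endocrine cells as transformation genes.

Before sorting, stain polyps and age-matched control duodenum for GLP-1, vimentin and α-smooth muscle actin. Chromogranin A, HuC/D or CD45 would not identify these cells. Count the lamina propria as carefully as the epithelium, covering many villi because labelling is patchy. In confocal stacks, look for YFP-positive, GLP-1-negative spindle cells beneath the epithelium with either mesenchymal marker. Vimentin alone is insufficient, since some L cells have it. For each mouse, work out what fraction of all YFP cells contain GLP-1.

If the label is largely stromal, use labelled control stroma as your reference. Check expression and deletion in separated epithelium and stroma, and try an epithelium-restricted driver if both express the gene. These cells can apparently drive polyps after Lkb1 loss, but other genes need their own test.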